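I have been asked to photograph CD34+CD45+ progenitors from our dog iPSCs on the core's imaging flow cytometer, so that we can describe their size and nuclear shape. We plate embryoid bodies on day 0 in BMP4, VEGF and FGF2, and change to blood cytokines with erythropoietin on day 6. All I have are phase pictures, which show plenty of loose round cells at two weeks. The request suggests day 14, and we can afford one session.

My first question is whether the cells will exist on day 14, and they probably will not. In this dog system, CD34+ endothelial-like cells build up on days 3–5. Double positives are clearest on days 6–7, as the first round cells detach, and can be gone by day 9. Floating cells keep multiplying but become mostly erythroid, so those crowded pictures are no guide. Changing the instrument does not change that calendar.

I will therefore aim for day 7. It feels odd to collect one day after adding cytokines, but the progenitors are already emerging at that change.

Before booking, I will try to stain spare wells daily on days 5–9 on our ordinary cytometer, keeping floating and attached cells separate. Multiplying viable cells per well by the double-positive fraction will tell me which day and fraction supply the most cells.

For the session itself, I will plate embryoid bodies eight, seven and six days beforehand, aggregating each batch one day before plating. That gives me days 8, 7 and 6 together. I expect the best harvest about a day after round cells first show. If numbers look tight, I will plate more wells instead of waiting.

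At the day 6 feed, I will spin down the floating cells and return them. At collection, I will combine them with the gently dissociated attached layer unless my pilot argues otherwise. Both steps are untested precautions. I will gate live, focused single cells carrying both markers, because CD34 alone admits endothelial-like cells and CD45 alone admits more mature blood cells.

A parallel sample will go into methylcellulose for 14 days, where I expect mostly small erythroid colonies. My captions will say "primitive-like progenitors". The timing rests on one protocol and apparently one line, so I should trust my own pilot if it disagrees.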